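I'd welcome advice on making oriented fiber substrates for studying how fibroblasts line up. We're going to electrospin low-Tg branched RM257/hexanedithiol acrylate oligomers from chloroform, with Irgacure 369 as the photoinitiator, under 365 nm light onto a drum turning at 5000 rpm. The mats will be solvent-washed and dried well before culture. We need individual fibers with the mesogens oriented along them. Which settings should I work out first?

Most people would tune voltage and drum speed first, leaving the collector at room temperature so that the soft fibers don't run together. That can sacrifice quality. When these oligomers are cured with thioxanthone and DBU, an infrared-warmed collector gives sharper fibers and better mesogen orientation. Whether your initiator behaves likewise is an open question, so make that your first experiment.

Prepare enough solution for two mats and fix all the spinning and UV settings. Collect one without heat. For the second, try an infrared lamp positioned to hold the drum surface at about 50 °C.

Rinse out the uncured material with dichloromethane before judging either. Electron microscopy will show whether the cells would meet separate fibers or a fused sheet, and polarized microscopy will show whether the mesogens are oriented. Get both answers, since one can be good while the other is bad.

Two disappointing mats mean that initiator, UV dose and crosslink density need attention. If heat makes things worse, reduce it. If it doesn't, produce the culture substrates on the warmed drum.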